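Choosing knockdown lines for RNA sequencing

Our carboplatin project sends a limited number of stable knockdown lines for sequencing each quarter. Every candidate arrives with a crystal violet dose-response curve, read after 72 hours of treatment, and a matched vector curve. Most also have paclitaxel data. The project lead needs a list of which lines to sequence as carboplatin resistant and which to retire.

Carboplatin curves that coincide at 72 hours can conceal substantial resistance, probably because dying cells still stain.

1. Hold apparent negatives, since neither close replicates nor a paclitaxel shift validates the timing.
2. Retest them against vector at 72 and 120 hours in three independent experiments, because differences may emerge late. Seed sparsely so untreated wells keep growing.
3. Shortlist using IC50(knockdown)/IC50(vector) at both times, checking that unequal growth does not explain late gaps.
4. Record each duration, because evidence for masking is limited to one cell line and suitable timing may vary.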